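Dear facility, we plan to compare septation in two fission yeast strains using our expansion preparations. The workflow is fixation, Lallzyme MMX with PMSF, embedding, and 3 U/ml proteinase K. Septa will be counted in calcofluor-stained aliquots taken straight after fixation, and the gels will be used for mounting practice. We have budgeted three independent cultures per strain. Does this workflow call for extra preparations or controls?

Your workflow does suppress an incidental activity ahead of a marginal step, which matters whenever that step needs the assistance. Lallzyme's protease probably does part of the homogenizing at such low proteinase K, so your embedded cells may well expand badly.

To bias a result, however, that has to happen to the cells being measured. Yours are set aside before they meet either enzyme or the inhibitor, and nothing that happens in the gels can change their septa.

No additions are needed. Go ahead with three cultures per strain, score a few hundred cells from each blind, and compare the septated fractions with the culture as your unit of replication.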